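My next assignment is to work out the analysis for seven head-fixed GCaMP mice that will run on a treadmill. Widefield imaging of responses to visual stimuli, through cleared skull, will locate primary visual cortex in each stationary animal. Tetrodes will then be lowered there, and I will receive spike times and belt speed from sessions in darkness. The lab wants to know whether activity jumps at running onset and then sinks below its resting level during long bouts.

A jump followed by a slow sag, in mice with cleared skulls, makes me think about where the signal comes from. In widefield images of that preparation, calcium-insensitive GFP produces this same shape when running starts. Even a glass window leaves the slow part. If I were answering from fluorescence, I would want matched GFP-only mice processed in the same way.

Here, though, the camera only tells us where to put the tetrodes. Every value in my running analysis will come from electrically recorded spikes. A change in the light leaving the cortex cannot add to those counts or subtract from them, whatever causes it. No GFP group is needed, and I can use the standard analysis.

First, I will apply our usual criteria for well-isolated units, including stable waveforms and few refractory period violations.

Second, I will find running onsets from belt speed, using one threshold throughout. I will keep bouts that follow at least three seconds of stillness and last at least ten seconds, so that the same bouts contribute to the early and late measurements.

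Third, I will align each unit's spikes to those onsets and count them in 100 ms bins. The firing rate in each bin is the total count divided by the product of the number of bouts and 0.1 seconds.

Fourth, I will take the resting rate from three seconds to one second before onset. I will subtract it from the mean rate in the first second and from the mean rate between five and ten seconds.

Finally, I will average those differences within each mouse and calculate confidence intervals across the seven mice, since units from one animal are not independent.

If the early difference is reliably positive, I will report increased firing at onset. If the late difference is reliably negative, I will report suppression during sustained running.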